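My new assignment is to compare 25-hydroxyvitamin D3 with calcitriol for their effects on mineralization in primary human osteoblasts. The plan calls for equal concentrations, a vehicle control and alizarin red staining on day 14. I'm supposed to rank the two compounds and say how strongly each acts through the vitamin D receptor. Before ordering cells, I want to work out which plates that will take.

Staining records mineral accumulated while the cells both respond to and metabolize my compounds. Osteoblasts convert 25-hydroxyvitamin D3 to calcitriol through CYP27B1, so the precursor might look weak on day 14 yet act later. I'll measure calcitriol formation and use it to schedule a second staining. I'll also test vehicle and both compounds with and without CYP27B1 knockdown, checking viability and confirming reduced calcitriol production. If only the precursor loses activity, its effect depends on conversion. I'm ordering enough cells for both harvests and the knockdown before ranking anything.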